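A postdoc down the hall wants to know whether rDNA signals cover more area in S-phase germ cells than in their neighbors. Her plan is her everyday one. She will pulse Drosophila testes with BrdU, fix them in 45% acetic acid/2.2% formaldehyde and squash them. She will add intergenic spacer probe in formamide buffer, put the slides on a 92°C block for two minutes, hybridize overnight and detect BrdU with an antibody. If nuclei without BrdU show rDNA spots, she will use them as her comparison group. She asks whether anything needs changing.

Her plan is sound. Fly testes, BrdU and this fixative do cause trouble together in CO-FISH, where the specimen is never deliberately denatured and the probe is meant to bind only after the BrdU-containing strand has been digested. In that assay the 45% fixative gives signal without BrdU, as learned through routine use rather than a measured comparison, and the default is 13% acetic acid/4% formaldehyde for 4–5 minutes.

What settles her case is the 92°C block. She is opening the DNA in every nucleus by heat, so this is ordinary DNA FISH, for which the 45% fixative works. Whether the acid nicks DNA or partly denatures it makes no difference to her reading, since she uses no exonuclease and infers nothing about which strand is exposed. BrdU serves only to mark replicating cells.

She can follow her normal sequence:

1. Pulse the testes with BrdU and rinse them.
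2. Fix in 45% acetic acid/2.2% formaldehyde for her usual time.
3. Squash under a coverslip, freeze the slide in liquid nitrogen and pry the coverslip away.
4. Dehydrate in ethanol and let the slide air-dry.
5. Add the spacer probe in formamide hybridization buffer, cover, and heat at 92°C for two minutes.
6. Hybridize overnight in a humid chamber, then wash in SSC at her usual stringency.
7. Block, apply the BrdU antibody and a fluorescent secondary antibody, and wash.
8. Counterstain with DAPI, mount and image.
9. Sort the germ cell nuclei by BrdU staining and measure the rDNA signal area in each class.

Spots in BrdU-negative nuclei are just what a successful heat-denatured hybridization produces. She should go ahead with the 45% fixative and use those nuclei as her comparison group.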